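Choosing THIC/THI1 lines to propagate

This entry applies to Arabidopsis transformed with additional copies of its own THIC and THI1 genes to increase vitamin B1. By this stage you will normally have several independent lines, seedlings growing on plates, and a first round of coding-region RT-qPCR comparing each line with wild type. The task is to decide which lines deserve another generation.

1. Retain lines with ordinary transcript totals. Their free thiamin may still be up more than tenfold, apparently because falling native expression offsets the transgenes. This includes THI1, although only THIC has a riboswitch.
2. Amplify a transcribed feature unique to each construct, because coding-region primers detect both sources. Wild type must be blank.
3. Reference totals to wild type and transgenes to a weak, verified overexpressor. The scales differ, so never subtract them.
4. Collect RNA and metabolite samples together, from the same plates at a set time, so that they are comparable.
5. Quantify thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS. The pyrophosphate normally dominates and can obscure gains in free thiamin.
6. Treat half of each extract with phosphatase to check recovery. Its thiamin should equal the untreated half's molar vitamer sum, which is total B1.
7. Select on transgene signal, free thiamin and total B1. Suspect silencing when the signal is absent and metabolites are normal.
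8. Assay a native-only untranslated region before claiming repression, because that explanation rests on sparse, indirect seedling evidence.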